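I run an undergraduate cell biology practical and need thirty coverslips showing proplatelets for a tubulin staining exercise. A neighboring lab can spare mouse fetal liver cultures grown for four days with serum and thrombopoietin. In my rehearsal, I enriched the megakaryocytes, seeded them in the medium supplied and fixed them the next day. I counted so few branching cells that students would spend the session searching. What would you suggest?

Let your neighbors mature the cells as before, but change what you seed them in. Immediately following the albumin gradient, gently wash away the serum, seed in warm, serum-free DMEM, and fix within 24 hours. The supplied medium encourages cycling, whereas withdrawal seemingly holds cells in G1, when proplatelets develop. Spare marrow cultures would respond too, even without the hirudin they normally need.

Success has varied between labs, so rehearse with both media on three independent batches, checking cell health and counting good examples per coverslip.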